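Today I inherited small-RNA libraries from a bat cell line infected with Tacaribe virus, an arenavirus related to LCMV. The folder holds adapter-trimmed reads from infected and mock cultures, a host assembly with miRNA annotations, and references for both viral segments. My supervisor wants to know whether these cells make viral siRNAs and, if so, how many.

Small-RNA libraries arise by capturing short molecules with suitable ends, whichever enzyme made them. With LCMV, that includes plentiful terminal fragments carrying a non-templated 5′ G. They seem largely independent of Dicer, persist through RISC purification, and extend from a 20-nt peak into the siRNA range. Size alone could therefore fool me. The evidence covers only LCMV, so I must look before filtering this relative.

1. I will confirm that my viral references have complete ends and note whether they already include an extra G.
2. I will map 18–32-nt reads to bat and virus together in STAR, using local alignment, at least 16 matched bases, a mismatch fraction up to 0.1, no splicing, and zero for the length-scaled score and match thresholds. The termini resemble each other, so I will keep multimappers and count each once.
3. I will accept up to three soft-clipped bases and include them in length. Otherwise, a clipped G makes a read look one base shorter.
4. I will rank viral reads by abundance, noting position, strand, length and extra bases. If reads start at any of the four termini with a non-templated G, shown as a trailing C in reverse-strand records, I will flag them. I must keep other terminal reads, because likely Dicer products may concentrate there.
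5. I will compute 1,000,000 × unflagged 21–23-nt viral reads from both strands ÷ host miRNA reads, then repeat with flagged reads of that size included. Both numbers matter, as the filter might remove real siRNAs.
6. I will look for a peak near 22 nt on each strand and tally 5′ positions modulo 22 per strand, across each segment and within the terminal 100 nt, checking that no single sequence creates the register.

I have no Dicer-deficient cells for comparison. If the peak is missing, I can claim only candidate siRNA-sized reads.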